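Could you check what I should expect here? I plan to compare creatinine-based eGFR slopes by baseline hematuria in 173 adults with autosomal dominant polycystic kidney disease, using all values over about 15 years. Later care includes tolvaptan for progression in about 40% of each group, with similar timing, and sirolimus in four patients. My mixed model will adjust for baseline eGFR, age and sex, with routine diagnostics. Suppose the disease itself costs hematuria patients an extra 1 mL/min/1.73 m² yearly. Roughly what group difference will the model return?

Tolvaptan changes eGFR in two ways, causing a small, reversible fall on starting and then slowing chronic decline by roughly a quarter to a third, or about 1 mL/min/1.73 m² yearly. Including treated measurements therefore alters the fitted slopes. To create or substantially distort a group difference, however, exposure or response would have to differ considerably between groups. Here about 40% of each group is treated with similar timing, so the initial dip and any fixed benefit largely cancel.

A proportional benefit would cancel less completely, because faster decliners would gain more. If 40% of patients were treated for half their follow-up with a 30% slowing, the gap would shrink by roughly 0.4 × 0.5 × 0.3, or 6%. Even treatment throughout would shrink it by only about 12%. Selecting progressors for treatment could modify these figures a little, but it occurs in both groups, and the likely effect is slight attenuation.

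Sirolimus involves only four of 173 patients. Even if all four fell in a group of about forty and their overall slopes changed by a full unit, that group's mean would move by only about 0.1.

The model should return a hematuria-by-time coefficient close to −1 mL/min/1.73 m² per year, meaning an extra annual loss of roughly 0.9–1.0 with hematuria, subject to sampling error of perhaps a few tenths. Using all values is reasonable, and censoring at treatment initiation can serve as a sensitivity analysis.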